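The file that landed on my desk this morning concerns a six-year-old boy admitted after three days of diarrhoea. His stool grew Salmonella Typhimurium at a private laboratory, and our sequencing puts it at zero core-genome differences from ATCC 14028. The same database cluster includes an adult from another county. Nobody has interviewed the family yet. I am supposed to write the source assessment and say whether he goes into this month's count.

Zero differences makes me want to blame a control culture. But descendants of this strain turn up in livestock, produce, rivers and patients, often identical to stocks across the core genome. If I write him off, I may lose both a case and a food source. I need to keep contamination or mix-up, laboratory-acquired infection and ordinary outside acquisition all in play.

Handling history comes first. I will ask the private laboratory, our own bench and anyone in between which controls they actually use, and on what days. If nobody holds this strain, contamination is unlikely. If someone plated it by hand beside his stool, that becomes a serious possibility.

Next I want his whole assembly compared with the reference and the rest of the cluster, with stray DNA and sequencing controls removed. An engineered transposon or marker would indicate laboratory origin, though he could still be infected. A newly gained natural plasmid or prophage would lean towards time outside. Most likely I will find neither and be no further on.

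Then I will go through the cluster's sources, dates and places, confirming the important ones with submitters. Isolates from independent laboratories that never use the strain would support circulation. I will not link him to the adult on sequence alone, since identical core genomes appear in unrelated settings.

I need to ask his parents about meals and animals, and whether anyone at home does laboratory work, attends practical classes or transports biological waste. If there is no laboratory connection, food and animals remain perfectly possible.

I will also request fresh stool for independent testing, with reculture of the original as my fallback. Sequencing the same isolate again cannot tell me how it got onto the plate.

He goes into the count provisionally, unless independent evidence shows contamination. My assessment will say that this lineage occurs in both laboratory stocks and real infections, and that his source is unresolved.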